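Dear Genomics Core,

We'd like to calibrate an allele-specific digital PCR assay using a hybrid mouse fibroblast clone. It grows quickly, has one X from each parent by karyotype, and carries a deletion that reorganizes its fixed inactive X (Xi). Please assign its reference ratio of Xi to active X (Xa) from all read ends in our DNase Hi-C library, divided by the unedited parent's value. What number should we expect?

Dear colleagues,

Your calculation assumes that two differently built objects give equal signal per unit of material. If construction itself contributes signal, one will seem to hold more. Plant scientists meet this when reflectance makes one side of a wheat leaf look wetter than the other, probably because the surfaces differ in structure.

Your two Xs are like those two sides. Pairs with both ends on one chromosome overrepresent the Xi, probably because folding affects their recovery. A refolded clone can read around 1.2 despite having one copy of each, and because the parent's excess can be smaller, division may still leave about 1.1. We can't predict the size for your deletion, but calibrating to such a value would make your PCR overstate the Xi in later samples.

We propose counting only pairs that join different chromosomes, excluding those between the two Xs. We'll assign each end from its own variants and divide Xi/Xa by the matching allelic ratio across balanced autosomes, with no parental scaling. Expect a value close to 1. Please also send genomic DNA, so that we can confirm it by sequencing before you adopt the standard.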